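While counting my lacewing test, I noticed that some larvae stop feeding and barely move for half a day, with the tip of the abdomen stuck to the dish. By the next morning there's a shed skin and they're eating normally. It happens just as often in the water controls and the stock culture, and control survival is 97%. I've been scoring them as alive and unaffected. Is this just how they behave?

Yes, that's normal moulting. Lacewing larvae stop feeding, anchor the tip of the abdomen with an adhesive secretion and stay still until they pull free of the old skin. With the same behaviour in your stock culture and 97% control survival, you're right to score them as alive and unaffected.

Avoid moving anchored larvae, since dislodging them can spoil the moult. If one looks doubtful, touch it lightly with a fine brush and recheck the next morning before recording a death. Keep food available, as they soon resume eating. You'll see two such moults per larva before the third instar spins its cocoon.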